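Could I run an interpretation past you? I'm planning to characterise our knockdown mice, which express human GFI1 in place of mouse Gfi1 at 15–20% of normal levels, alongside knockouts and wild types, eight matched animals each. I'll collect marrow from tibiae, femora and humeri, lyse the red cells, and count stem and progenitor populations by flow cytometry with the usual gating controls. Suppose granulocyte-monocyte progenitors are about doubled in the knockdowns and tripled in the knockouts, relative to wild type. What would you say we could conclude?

It helps to picture a progenitor in each marrow. With normal Gfi1, it represses progenitor and monocytic programmes and moves on towards becoming a neutrophil. With little or none, that exit is impaired and it lingers in the progenitor compartment. Harvest, brief lysis and cold staining take a few hours at most, too little for it to divide or differentiate appreciably, so you should measure much the state it had in the bone.

Your knockdown cell does differ from wild type in two ways, since its GFI1 is both scarce and human. For species to explain the doubling, the human protein would have to be a substantially poorer substitute even at full expression. That is unlikely, because the SNAG repressor domain and DNA-binding zinc fingers are highly conserved. Your knockouts also shift in the same direction with no human protein present. A full-expression human knock-in would settle the point formally, but an 80–85% reduction is much the likelier cause.

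The cell's neighbours change too, because Gfi1 deficiency depletes mature neutrophils. Losing a population that makes up roughly a third of marrow would raise everything else's percentage by about 1.5-fold if nothing replaced it. Immature myeloid and monocytic cells tend to fill that space, though, so this is unlikely to explain a tripling. Expressing your counts per set of bones removes the issue.

I would conclude that GFI1 limits the size of the phenotypic granulocyte-monocyte progenitor pool in a dose-dependent way. Expression at 15–20% is insufficient to keep that pool normal, but retains some function, giving a phenotype between wild type and knockout. The counts alone don't distinguish impaired maturation from increased proliferation or survival, although accumulation behind a partial block in granulocyte differentiation is the likeliest explanation.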